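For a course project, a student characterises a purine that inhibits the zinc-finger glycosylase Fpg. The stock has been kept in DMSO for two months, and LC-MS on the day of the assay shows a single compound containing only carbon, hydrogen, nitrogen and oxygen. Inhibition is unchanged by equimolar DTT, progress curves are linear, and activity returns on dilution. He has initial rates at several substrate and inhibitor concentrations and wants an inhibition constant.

Question 1. When can inhibition that survives DTT still reflect zinc-finger oxidation?

This happens when a thione such as 2-thioxanthine forms a reactive disulfide in DMSO, since equimolar thiols give little protection against it.

Question 2. Could that be happening here?

No. This purine has no sulfur, so it cannot form a disulfide. Recovery on dilution also supports ordinary reversible binding, and zinc release assays or TCEP controls are unnecessary.

Question 3. How should he proceed?

He should fit the rates globally to the standard reversible inhibition models, choose the simplest adequate one, and report Ki with its confidence interval.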